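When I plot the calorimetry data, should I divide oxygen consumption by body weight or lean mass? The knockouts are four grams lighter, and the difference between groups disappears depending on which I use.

Don't divide by either. Plot each mouse's oxygen consumption in ml/h against its lean mass, with a fitted line for each genotype, and compare the groups by ANCOVA. Metabolic rate doesn't rise in direct proportion to mass, so ratios tend to make lighter mice look hypermetabolic. Dividing by body weight is especially misleading if the missing four grams are mostly fat, which uses relatively little oxygen. That could easily explain your changing result.

Use one average per mouse over two or three complete days, after discarding at least the first 24 hours as acclimation. Fit oxygen consumption against lean mass and genotype, checking first for an interaction between them. If the slopes are similar, drop the interaction and report the adjusted genotype difference with its confidence interval. If they clearly differ, report the difference at a few masses that both groups share. The free CalR web tool handles this analysis for most common systems.

Lean mass is the best main covariate, provided it was measured close to the run. Add fat mass if adiposity differs and you have enough animals, or use body weight if the composition data are unreliable. Repeat the analysis for energy expenditure in kcal/h, and show the light and dark phases separately.

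If both genotypes fall along one line, the knockouts use about as much oxygen as expected for their size. If their line sits higher or lower, that supports a genotype effect beyond size. Check that the masses overlap, though, because otherwise the model is extrapolating, and you would do better with younger mice before the weights diverge.

A null result won't rule out expenditure as the cause of the weight gap. A difference of a few percent can produce four grams over months, and eight mice per group will rarely detect it. Check food intake and activity from the same run, then body length and faecal energy loss if the gap remains unexplained.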